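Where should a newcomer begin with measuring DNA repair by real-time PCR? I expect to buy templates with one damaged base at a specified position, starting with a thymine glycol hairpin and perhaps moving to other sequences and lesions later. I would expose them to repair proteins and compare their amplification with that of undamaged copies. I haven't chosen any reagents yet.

Begin with a primer that lies across the thymine glycol and stops one nucleotide after it. On a synthetic hairpin, damaged copies then give as little as about a fiftieth of the undamaged signal. Stopping opposite the lesion, or before it as usual, leaves more signal to be mistaken for repair. Buy Taq without proofreading activity, and add touchdown cycling, which lowers the annealing temperature gradually, to bring background to around 1%.

The best position may differ elsewhere. Whenever you change sequence or lesion, compare primer endpoints on damaged and undamaged templates, and pick the most discriminating one that amplifies undamaged DNA well.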